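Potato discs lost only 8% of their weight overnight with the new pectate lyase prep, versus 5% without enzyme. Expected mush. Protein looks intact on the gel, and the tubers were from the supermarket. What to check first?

Check the pH and calcium first, as unsuitable conditions are my best bet. Most pectate lyases need calcium and work best around pH 8 to 9, though a few prefer acid. Also prod the discs with a spatula, because weight can miss softening.

The quickest way to separate the causes is to assay the prep on 0.2% polygalacturonate in 50 mM Tris, pH 8.5, with 1 mM CaCl2, and again in your disc buffer. Absorbance at 232 nm should rise within minutes.

- If it works only in the Tris mix, use that for the discs and their no-enzyme control. Avoid EDTA, citrate and phosphate, and recheck pH after incubation, since tissue can acidify weak buffer.
- If it is weak or fails in both, desalt a sample and retest with calcium from about pH 3.8 to 10, then run the discs at its optimum. If it's inactive throughout, make a fresh prep, as an intact band doesn't prove correct folding.
- If it works in both, suspect dose or access. Try your current dose and ten times more on rinsed discs 1 to 2 mm thick, shaking gently at 30 °C.

Cut all discs from one fresh, firm tuber, since supermarket potatoes vary, and run an old working prep or commercial macerating enzyme in its own buffer alongside. If that also fails, change tubers. If only yours fails despite good tube activity, try cucumber slices, as some pectate lyases simply macerate potato poorly.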